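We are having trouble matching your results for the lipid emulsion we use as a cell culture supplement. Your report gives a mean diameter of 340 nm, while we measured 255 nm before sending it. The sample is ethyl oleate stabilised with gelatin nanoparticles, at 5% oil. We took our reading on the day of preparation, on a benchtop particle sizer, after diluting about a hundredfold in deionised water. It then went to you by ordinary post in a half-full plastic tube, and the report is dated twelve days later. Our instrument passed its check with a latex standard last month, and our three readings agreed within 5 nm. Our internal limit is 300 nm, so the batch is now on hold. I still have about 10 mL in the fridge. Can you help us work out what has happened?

Most likely the droplets grew or clumped between the two measurements, so both results could be right. Twelve days, uncontrolled temperatures and sloshing in a half-full tube are hard on a gelatin-stabilised emulsion. Your latex check and repeatability make an instrument fault unlikely.

Gently invert your refrigerated sample, bring a portion to room temperature and measure it exactly as before.

1. If it is still near 255 nm, suspect transit damage. If your sizer uses dynamic light scattering, check that the polydispersity has not risen either, since a steady z-average can sometimes hide growth. Send us a few millilitres overnight in a small, full vial, chilled but not frozen, and measure yours on the same day. Agreement below 300 nm, without clear broadening, would support lifting the hold.
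2. If it is near 340 nm, the batch itself is ageing. Briefly bath-sonicate a diluted portion, keeping it cool. A fall suggests clumping, helped by moving the pH away from the gelatin's isoelectric point. No change suggests coalescence, calling for more nanoparticles or better crosslinking. Keep the hold and make a fresh batch.
3. If we still disagree on matched samples, the methods differ. We should then use the same diluent, dilution and temperature, since gelatin responds to pH and salt.

Before posting anything, compare your printout with our report to check that both use the same technique and type of mean. Z-average, volume and number means can differ by this much on one sample.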